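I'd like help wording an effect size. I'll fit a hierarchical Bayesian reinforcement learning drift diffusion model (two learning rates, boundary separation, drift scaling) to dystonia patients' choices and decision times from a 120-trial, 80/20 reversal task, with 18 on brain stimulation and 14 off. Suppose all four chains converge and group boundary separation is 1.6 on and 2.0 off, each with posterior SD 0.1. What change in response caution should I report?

If this estimate proved wrong despite converged chains, the likeliest hidden cause would be another parameter's effect being assigned to the boundary. Learning rates and drift scaling can certainly trade off over 120 trials. Boundary separation is better constrained, because raising it makes choices slower and more consistent, whereas weakening drift makes them slower and less consistent. You also have roughly 1,700 to 2,200 trials per condition, and ordinary trade-offs are already reflected in the posterior SDs. A spurious 20% shift from this source is unlikely.

Stimulation could also change movement time. That mainly shifts the whole response time distribution, while the boundary changes its spread and the choices as well. The usual non-decision time term absorbs such a shift, so confirm that yours can differ between conditions, since you don't list it.

I would report: "Boundary separation was 0.4 units lower on stimulation (1.6 versus 2.0), a reduction of about 20%, indicating less cautious responding." Treating the posteriors as independent gives a difference SD of 0.14 and a rough 95% credible interval of 0.12 to 0.68 for the reduction. Take the final interval from the posterior draws of the difference, modelling the pairing for patients tested in both conditions.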